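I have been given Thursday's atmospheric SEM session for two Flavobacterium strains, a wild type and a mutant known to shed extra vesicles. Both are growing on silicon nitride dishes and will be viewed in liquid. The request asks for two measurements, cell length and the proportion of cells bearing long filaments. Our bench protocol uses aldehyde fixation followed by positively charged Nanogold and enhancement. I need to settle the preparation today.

The mutant's reputation makes me pause over the stain. Gold alone becomes a problem when released vesicles have to be counted, since they can remain indistinct beside perfectly clear cells. That job would call for a further membrane stain with osmium, thiocarbohydrazide, osmium again, uranyl acetate and lead.

This request, though, is for cell length and filaments. Enhanced Nanogold shows both well, and overlooking a vesicle changes neither measurement. An overnight counterstain would cost another day and generate toxic waste without being needed, so I will use the bench protocol as written.

My plan for Thursday is to process both strains side by side at room temperature.

1. In the fume hood, I will give the dishes 30 minutes in 1% paraformaldehyde plus 3.5% glutaraldehyde, made up in 0.1 M phosphate at pH 7.4, and rinse them.
2. I will cover the windows with 6 µM positively charged 1.4 nm Nanogold for 20 minutes, so that it binds the negatively charged cell surfaces.
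3. I will remove unbound label with three changes of distilled water, three minutes apiece.
4. I will run gold enhancement for 10 minutes and repeat those washes.
5. I will add glucose at around 10 mg/mL as a radical scavenger and collect images at 30 kV, staying at or below about 20,000×.

On the first dish of each strain, I will make sure that cell ends are distinct and that filaments can be traced to their owners. Then I will choose fields the same way for both and measure cells lying flat on the window. The view extends only some 2–3 µm from the film, so my numbers will describe the attached population.

The report will give the length distributions and the share of cells with filaments, and will draw no conclusions about vesicle abundance. I can prepare the dishes in the morning and image them that afternoon.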